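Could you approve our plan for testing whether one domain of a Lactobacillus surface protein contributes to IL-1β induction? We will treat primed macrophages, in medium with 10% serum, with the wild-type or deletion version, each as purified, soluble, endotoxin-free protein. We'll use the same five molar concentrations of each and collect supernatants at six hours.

With any comparison at equal nominal dose, I ask whether the effective amounts could differ and be mistaken for a difference in quality. In brain imaging, two smoothing methods set to the same width can average different numbers of points, so one scores better just by blurring less.

The macrophage version involves whole bacteria. A deletion can increase how many are phagocytosed, particularly after opsonization, and the larger load may disguise weaker IL-1β induction by each one. That needs the protein to be riding on a bacterium whose ingestion it can change. You are adding soluble proteins directly, so there is no bacterial load to differ, and equal molarity is the proper basis for comparison.

Go ahead with your five concentrations. Put both versions on the same plate with a buffer control, repeat on independent cell preparations, and compare the dose-response curves.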